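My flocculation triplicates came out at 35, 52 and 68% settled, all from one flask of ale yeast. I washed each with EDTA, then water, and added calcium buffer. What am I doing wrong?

Most likely your three samples differed before the assay began. Ale yeast flocs settle in seconds, so successive draws can contain very different amounts of yeast. In order, I'd fix these:

1. Disperse before splitting. Wash one batch in 50 mM EDTA, pH 8, check for clumps under the microscope, and keep it mixed while dispensing.

2. Remove the EDTA thoroughly, since uneven carryover ties up different amounts of calcium. Wash twice with water, then adjust the OD, as loose pellets lose cells.

3. Standardize mixing, because flocs need collisions to form. Use identical tubes and volumes of 50 mM acetate, pH 4.5, with about 5 mM calcium chloride, and rock each for five minutes.

4. Stagger the tubes so each settles for exactly ten minutes, then sample at a marked depth. Dilute into EDTA before reading so flocs don't distort the OD.

Check whether 35, 52 and 68 follows your working order, which would suggest settling during dispensing or reading. Next time, run triplicates from the pooled wash, each with its own starting OD, plus a calcium-free control. If they tighten, it was sampling or washing. Otherwise, concentrate on mixing, timing and pipette depth.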